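Picture short DNA strands tethered to a transistor, changing shape as they catch cortisol. That movement produces the signal. Shift the temperature a few degrees and the signal can disappear, though the strands still catch cortisol. Probably they now hold the right shape beforehand, so nothing needs to move.

Now picture a gel cloudy with bacterial walls, in which enzymes announce themselves by clearing a band. A weak enzyme may cut and clear nothing, probably because the crosslinked mesh hangs together. Use a looser mesh and it can appear. Each instrument wants an encore, movement after binding or clearing after cutting, before it reports anything.

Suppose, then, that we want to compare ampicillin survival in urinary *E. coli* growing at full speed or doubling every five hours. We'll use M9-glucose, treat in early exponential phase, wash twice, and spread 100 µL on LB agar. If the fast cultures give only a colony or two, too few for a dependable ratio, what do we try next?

Notice that we too are asking for an encore, and whatever can't supply it will be recorded as absent. Surviving is our binding or cutting, and growing on rich agar is our movement or clearing. It happens that fast cultures can lose about fiftyfold at that step, while slow ones lose almost nothing. Damaged walls are probably responsible, though we don't know whether the surface or the food does the harm. You could concentrate the sample and get handsome counts, and you'd still exaggerate the protection from slow growth.

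So change how the cells recover. Keep each washed culture in the medium it was treated in, without ampicillin. Pass 50 µL into 450 µL repeatedly, in at least three series, far enough that the last wells stay sterile. Wait until no new wells cloud, around six days for the slow ones. Convert the pattern to a most probable number, and divide by the same measurement made before treatment. And plate those suspensions alongside, checking the liquid-to-colony ratio for fast and slow cultures separately.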